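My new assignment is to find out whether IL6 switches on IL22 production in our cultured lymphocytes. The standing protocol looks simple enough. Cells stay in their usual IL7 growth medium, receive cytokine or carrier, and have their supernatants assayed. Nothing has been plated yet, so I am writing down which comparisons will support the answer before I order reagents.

What would the carrier wells actually account for? They capture whatever IL7 does alone. If it also makes cells more responsive to IL6, that gain lands entirely in my treated wells, however evenly I distribute the medium. Support for this is thin outside one lymphoma line, but my conclusion depends on it.

So IL7 has to become a variable. After thorough washing, I'll cross zero and maintenance IL7 with 0, 1, 10 and 50 ng/ml IL6. The IL7-free arm is the last thing I should cut. I'll also check the recipe for TNFα and IL1β, which would need the same handling.

Let A be the rise over carrier without IL7, and B the rise over IL7 alone when it is present. A answers my question, while B − A measures the interaction, which should repeat across preparations before I believe it.

I also need live counts and a positive control in both arms, so I can express IL22 per surviving cell and recognize failing cultures. If even brief withdrawal harms them, I'll retain minimal IL7 and qualify my claim accordingly.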